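An electrophysiologist would naturally assume that a channel mutant described as having its slow gate held open shows only fast gating. Yet in the CLC-0 mutant Y512A, that gate still shuts often. Its brief closures get counted as fast ones, lowering the apparent opening rate. A process that has merely been weakened can still shape a measurement.

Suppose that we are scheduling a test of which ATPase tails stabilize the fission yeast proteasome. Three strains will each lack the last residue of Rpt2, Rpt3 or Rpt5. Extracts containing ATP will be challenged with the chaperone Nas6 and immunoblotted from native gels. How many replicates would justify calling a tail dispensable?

These tails, like that gate, are presumed inactive after a one-residue change, and any remaining grip would be credited to other contacts. Replication would only repeat the false negative. Long channel closures can be excluded during analysis, but this problem needs a different strain.

In budding yeast, one missing residue sensitizes Rpt3 and Rpt5 mutants, while Rpt2 responds only after losing its whole three-residue motif, and then more weakly. For fission yeast this is a suspicion, so settle it first.

1. Delete all three residues of each motif.
2. Check viability and 26S levels, both adequate in budding yeast.
3. Compare short deletions, full deletions and wild type at 0, 0.1 and 1 µM Nas6.
4. Schedule three independent extracts of each full deletion, and base conclusions on those.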